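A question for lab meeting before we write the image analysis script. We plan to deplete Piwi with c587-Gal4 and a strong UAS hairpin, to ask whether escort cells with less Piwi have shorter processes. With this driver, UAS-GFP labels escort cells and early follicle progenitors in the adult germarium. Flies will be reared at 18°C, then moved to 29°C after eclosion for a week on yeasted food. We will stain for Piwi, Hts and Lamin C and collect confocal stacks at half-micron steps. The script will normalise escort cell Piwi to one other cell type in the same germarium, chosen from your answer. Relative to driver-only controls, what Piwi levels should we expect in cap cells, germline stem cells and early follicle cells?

The GFP pattern tells us where the driver is active enough to see in an adult. For normalisation, we need a cell whose Piwi has escaped the hairpin throughout its history, which is a stricter requirement.

Early follicle cells are straightforward. Their progenitors express the driver, and a week at 29°C allows ample time for existing Piwi to decay or be diluted by division. Their daughters should remain depleted for a while after expression stops.

Cap cells look attractive because they lack obvious GFP and are easy to identify with Lamin C. However, c587 is broadly active in the somatic cells of the developing ovary, including the population that produces cap cells. Does rearing at 18°C prevent knockdown there? Cooling weakens Gal4, but it does not switch it off, and you have described no temperature-sensitive Gal80. Development also takes about twice as long, extending the exposure.

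Think next about how little hairpin might suffice. Visible GFP requires substantial accumulation, whereas each loaded silencing complex can destroy many transcripts. A strong hairpin may therefore approach its full effect at driver levels that barely show with a reporter. Could a week allow recovery? Cap cells do not normally divide, so they will not dilute those complexes, and warming will strengthen any faint remaining expression. Using them as the denominator risks hiding real escort cell depletion.

Germline stem cells do not express this somatic driver, and RNA interference does not ordinarily spread between these cells. Losing somatic Piwi can reduce stem cell numbers and cause undifferentiated germ cells to accumulate, but neither necessarily lowers Piwi in each remaining stem cell. Half-micron steps should separate their nuclei adequately from somatic neighbours.

Relative to driver-only controls, I expect Piwi to be clearly reduced in cap cells, roughly normal in germline stem cells and strongly reduced in early follicle cells. Normalise to germline stem cells, identified by an anterior Hts-positive spectrosome and cap cell contact. I am confident about the follicle cells, fairly confident about the germline and moderately confident about the cap cells. Before fixing the script, compare raw stem cell intensities between genotypes stained and imaged together.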